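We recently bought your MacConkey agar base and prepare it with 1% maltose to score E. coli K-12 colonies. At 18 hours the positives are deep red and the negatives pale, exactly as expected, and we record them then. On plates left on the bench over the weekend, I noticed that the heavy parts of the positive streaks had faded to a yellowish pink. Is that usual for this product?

Yes, that is normal for MacConkey agar, and your 18 hour scores stand. Deep red positives and pale negatives at that point show that the base and your maltose addition are working properly.

The red colour comes from neutral red responding to the acid made during maltose fermentation, and the change is reversible. In the heavy parts of a streak, the cells use up the nearby maltose first and then live on the peptones, releasing ammonia while also consuming some of the acid they made earlier. The pH rises and the indicator shifts back towards yellow. This carries on at room temperature, so a weekend on the bench is plenty of time. Well separated colonies usually stay red longer because each has more sugar to draw on.

There is no need to change your preparation. Keep reading at a consistent time, around 18 to 24 hours at 37 °C, and score isolated colonies where you can, since crowded areas sometimes begin fading even within that window. Avoid scoring older plates, on which a faded positive can pass for a negative.

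If you want to keep plates for reference or picking, photograph them when you score them, then bag them and store them inverted at 4 °C in the dark. That slows the fading considerably, although the photograph remains the better record. For plates that would otherwise be streaked on Friday, it is simplest to wait until Monday unless someone can read and refrigerate them on Saturday.

The fading does not mean that the cells have lost the ability to use maltose. Should you need to confirm one from an old plate, restreak it for single colonies on fresh medium beside a known positive and negative, and it should be red again the next morning.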